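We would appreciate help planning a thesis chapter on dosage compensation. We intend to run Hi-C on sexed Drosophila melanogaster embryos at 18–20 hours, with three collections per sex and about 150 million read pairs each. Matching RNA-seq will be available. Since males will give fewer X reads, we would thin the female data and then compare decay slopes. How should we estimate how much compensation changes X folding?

Build the chapter around an experiment that changes compensation alone, because the sex comparison cannot supply that estimate. You will see a male X slope about 0.1 less negative than those of paired chromosomes at roughly 50–400 kb, and thinning will not remove it. Compensation could produce much or all of this, but the male X also goes without homolog pairing, which is likely to play a part.

Begin with the libraries you have planned. Record which chromosomes are paired, then downsample raw reads to give equal coverage in each comparison. Match coverage on the X itself when comparing sexes, since equal library totals leave the male X short.

Next, make 25 kb maps and balance each chromosome on its own, masking the first two diagonals. Use your RNA-seq to label bins active or inactive. This split matters because active chromatin has slower decay even on paired chromosomes.

For each label and collection, compute the median signal P at each separation s. Fit log P = a + b log s over 50–375 kb. Set the male X values of b against both the male autosomes and the female X, using the variation among collections to judge differences. Expect inactive as well as active chromatin to shift, which keeps pairing in play. Were only active chromatin to shift, activity would be your first lead.

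For a modelling section, you could let identical polymers refold with and without tethers between homologs. Present that beside the measurements without subtracting it, or you may remove the very effect you want to estimate.

Then add male embryos depleted of a compensation factor such as MSL2, alongside stage-matched control males. Both have an unpaired X. Confirm the loss of compensation by RNA-seq and repeat the fits. If the shift shrinks, credit compensation with the part that responds. If it persists unchanged, make a perturbation of pairing alone your next experiment.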